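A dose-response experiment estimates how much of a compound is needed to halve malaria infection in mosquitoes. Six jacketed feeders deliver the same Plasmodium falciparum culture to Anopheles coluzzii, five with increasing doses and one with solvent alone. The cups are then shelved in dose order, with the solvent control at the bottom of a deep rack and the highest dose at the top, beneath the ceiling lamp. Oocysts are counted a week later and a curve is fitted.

The usual precaution is to start all feeders together and discard unfed females, but this leaves light exposure uncontrolled. Mosquitoes kept dark around the meal are infected more often and carry more oocysts, even when they feed at the same hour and take similar amounts of blood. On this rack, light increases with dose, so the compound may appear more potent than it is.

Put every cup through one schedule. Begin darkness three hours before the meal, cover the cups with foil while they feed, and hold them in matching opaque containers for about 18 hours before restoring the 12:12 cycle. Place controls and doses on every shelf used, and check temperature and humidity inside the containers.

Repeat over several feeds, calculating inhibition at each dose as 100 × (1 − treated/control) for both prevalence and intensity.

The lighting effect is known from a single colony and parasite strain, and partial shade may act differently from full darkness. Gauge it locally with dark and lit solvent controls in one incubator.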